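Read quickly, a blot can make a defective enzyme look healthy. TTLL11 adds glutamate chains to tubulin, but also to an unknown protein that runs between the two tubulins. Mutants that grip microtubules poorly still modify that protein, and its signal gets credited to tubulin. What I take from this reading is that when the real signal goes, something else in nearly the same position can conceal the loss.

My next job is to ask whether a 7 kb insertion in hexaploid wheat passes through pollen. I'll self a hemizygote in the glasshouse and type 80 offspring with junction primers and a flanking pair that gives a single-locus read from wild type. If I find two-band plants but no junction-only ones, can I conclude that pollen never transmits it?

I too would be relying on a band to disappear. My tubulin is the intact allele, and my unknown protein would be a same-sized product from a homeolog in another subgenome. Homozygotes would look hemizygous, and I'd report a pollen defect that doesn't exist. A longer gel can rescue the blot, but I need sequence.

The wild-type read won't serve, because primers can turn to a homeolog only when both preferred templates are interrupted. I'll sequence the flanking band from the two-band offspring themselves. Consistent homeolog bases would mean probable homozygotes, and hence pollen transmission. If everything is on target and homozygotes remain absent, I'll suspect an abnormal insertion, check that both junctions amplify, and make reciprocal crosses before saying anything about pollen.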